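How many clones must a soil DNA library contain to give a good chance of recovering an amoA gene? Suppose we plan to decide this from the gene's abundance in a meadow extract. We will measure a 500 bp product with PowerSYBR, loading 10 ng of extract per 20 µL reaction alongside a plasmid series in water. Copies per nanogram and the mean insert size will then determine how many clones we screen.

Let f be the expected number of targets per clone, equal to copies per nanogram multiplied by the mass of one insert in nanograms. For a rare target, a 95% chance of recovery takes about 3/f clones. Any overestimate of copies shrinks the planned library by the same factor.

Now consider where the count comes from. In an idealized well, N starting copies multiply by a factor A each cycle and reach a threshold amount T at cycle C, so T = N × A^C. Calibration assumes that the sample shares the standards' factor, which gives:

estimated N / true N = (A_sample / A_standard)^C.

In this assay the factors differ. Wells low in total DNA, such as plasmid standards, amplify less efficiently than soil extracts. The ratio exceeds one and is compounded over cycles, so copies are overestimated and the library is too small. An acceptable slope is no protection, since it contains no information from the sample wells.

The remedy is to bring the ratio toward one by supplying DNA to the wells that lack it:

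1. Check that the primers do not match pUC19.
2. Add pUC19 to the whole master mix at 0.05 ng/µL final, or 1 ng per reaction. Do not exceed 0.1 ng/µL, above which efficiencies artifactually pass 100%.
3. Use that mix for standards, samples and blanks. It lifts DNA-poor wells and barely changes rich ones, largely closing the gap.
4. Compare per-well efficiencies in LinRegPCR, using data without baseline subtraction. Expect close agreement.

The overestimate falls, but samples can still read about threefold high against a circular plasmid. Linearization is the first thing to try for that, though its effect there is untested. With a circular standard, calculate f from the carrier-containing run and budget for 9/f clones to allow for that remainder.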